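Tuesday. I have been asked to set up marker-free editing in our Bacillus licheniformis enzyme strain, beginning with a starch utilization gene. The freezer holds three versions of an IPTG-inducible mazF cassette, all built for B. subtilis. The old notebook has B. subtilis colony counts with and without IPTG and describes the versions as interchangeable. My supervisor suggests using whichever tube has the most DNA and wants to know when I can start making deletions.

Equal performance in one host does not make cassettes equal in another. In oral streptococci, a single repressor residue can be irrelevant in one species and separate thousandfold selection from none in its relative. I cannot carry those numbers over to Bacillus or mazF, but choosing one tube could leave me with no selection at all.

I will therefore sequence the repressor, promoter, ribosome binding site and toxin gene in all three, since constructs can pick up mutations. I also need to look for a matching antitoxin in our genome.

Then all three go into the actual target locus. For several clones of each, I will calculate R as uninduced CFU/mL over induced CFU/mL. I want at least 1,000, with normal uninduced growth, because leakiness favors suppressors. A value near one means changing versions and checking another locus.

Only then can I promise a date. Given replacement frequency f, I expect a correct fraction p = f/(f + 1/R) and need ln(0.05)/ln(1 − p) colonies for 95% confidence. A no-DNA control, marker-loss checks, sequencing and complementation will finish the job.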